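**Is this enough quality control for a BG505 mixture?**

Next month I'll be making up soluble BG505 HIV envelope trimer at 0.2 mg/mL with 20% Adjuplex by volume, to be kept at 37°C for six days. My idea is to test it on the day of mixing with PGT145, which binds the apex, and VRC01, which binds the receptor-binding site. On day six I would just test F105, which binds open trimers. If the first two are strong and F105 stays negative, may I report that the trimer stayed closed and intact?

**Best answer**

You would be certifying a sample whose trimer had gone. In 20% Adjuplex at 37°C, BG505 loses detectable apex and receptor-site binding within three days, and its native gel band disappears within five. F105 can remain negative throughout, so that result proves nothing about integrity. A saline control wouldn't warn you either, because BG505 is fine there for a week.

For six warm days, cross-link the protein before adding adjuvant:

1. Set some untreated trimer aside. Bring the rest to 0.5 mg/mL and react it with 5 mM glutaraldehyde for five minutes at room temperature.
2. Stop the reaction with 50 mM glycine, pH 7.5.
3. Pass it over an F105 affinity column to take out open forms, and repurify the unbound material by size exclusion.

This keeps BG505 stable for a week at 37°C in either Adjuplex or the saponin adjuvant ISCOMATRIX. ISCOMATRIX is the gentler choice if you can switch, but untreated BG505 still loses roughly half its binding there in a week.

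Cross-linking can dull the apex and other sites, so replace your quality control with this:

4. Put treated and untreated trimer at 37°C, each in buffer and in your final formulation. Take samples just after mixing and on days 1, 3 and 7.
5. Run a native gel and all three antibodies every time. Use biolayer interferometry, because coating trimers straight onto a plate opens them.
6. Within the linear range, express PGT145 and VRC01 each as 100 × response / that preparation's adjuvant-free starting response. Don't take their ratio, which hides a fall in both. Give F105 as a raw response.
7. If binding dips immediately while the gel looks normal, dilute the buffer and adjuvant samples equally and remeasure to check for interference.

Whether the loss would weaken an immunization remains an open question, but your claim is about intact trimer. Make it for the formulation that still has its band and enough PGT145 and VRC01 binding on day 7.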